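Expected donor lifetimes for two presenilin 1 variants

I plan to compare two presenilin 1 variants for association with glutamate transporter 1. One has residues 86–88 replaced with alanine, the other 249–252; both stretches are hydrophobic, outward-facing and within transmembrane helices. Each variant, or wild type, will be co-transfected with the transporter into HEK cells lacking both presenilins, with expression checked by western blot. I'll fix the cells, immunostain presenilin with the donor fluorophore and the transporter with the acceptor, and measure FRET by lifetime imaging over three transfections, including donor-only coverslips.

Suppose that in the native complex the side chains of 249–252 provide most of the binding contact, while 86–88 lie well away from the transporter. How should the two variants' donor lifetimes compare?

The 249–252 variant should have the longer donor lifetime, shifted towards the donor-only value, while the 86–88 variant should have a shorter lifetime close to wild type.

Replacing 249–252 with alanine removes the side chains that supply most of the binding contact. Fewer presenilin molecules will then sit beside the transporter, so fewer donors will be quenched. The lifetime may stop short of the donor-only value, because weak binding and chance encounters between overexpressed membrane proteins can leave some FRET. Changing 86–88 leaves the interface intact, so energy transfer should persist.

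Could several adjacent alanines misfold presenilin and make the 86–88 variant lose binding too? That would be a serious concern for residues packed between helices, but these face outwards, and alanine is well accommodated in transmembrane helices. A disruption large enough to erase the difference is unlikely, and your western blot would reveal any major loss of protein. The expected lifetime order is donor-only ≥ 249–252 variant > 86–88 variant ≈ wild type.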